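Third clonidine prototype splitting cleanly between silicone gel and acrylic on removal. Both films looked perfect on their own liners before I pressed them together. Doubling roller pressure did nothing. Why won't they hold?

Most likely the two layers never really bonded, and the gel needs curing directly on the acrylic. Cured silicone gel has very low surface energy and is already crosslinked, so it peels off acrylic much as it does off skin, whereas liquid gel can wet the surface and anchor as it sets. Once the films are in full contact, extra pressure adds nothing. Release agent transferred from a liner could weaken the join further, as could clonidine crystallising at the surface.

Make a few small coupons, rest them overnight and compare their peel:

- Spread freshly mixed gel onto the acrylic and cure it in place, starting with 20 minutes at 80 °C. This is my first choice. Dry the acrylic to under 1% residual solvent and use 15 to 20 mg/cm² of gel, since leftover solvent or a layer around 10 mg/cm² or less risks incomplete cure. Include a drug-free control, because clonidine or the acrylic itself may inhibit the platinum catalyst, leaving a slimy interface.
- Laminate onto an acrylic face that has never touched a liner. If that holds, use that face or change liners.
- Laminate onto drug-free acrylic. If only that holds, check the medicated film for crystals under crossed polarisers and lower the loading.

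If curing in place fails, try a thin tie layer of amine-compatible silicone pressure-sensitive adhesive. The fallback is to cure the gel into one side of a light nonwoven and bond the acrylic to the exposed fibres, giving a mechanical anchor.

Recheck clonidine content and release after any change. Test peel on a skin substitute, since steel can give a misleading picture of whether the join will survive removal.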